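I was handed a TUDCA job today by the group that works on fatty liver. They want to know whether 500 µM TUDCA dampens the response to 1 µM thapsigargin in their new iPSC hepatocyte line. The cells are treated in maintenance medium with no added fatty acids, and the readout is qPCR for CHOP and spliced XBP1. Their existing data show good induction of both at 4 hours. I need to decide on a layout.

Most people would simply compare thapsigargin with and without TUDCA, and I see no reason to do otherwise. I would hesitate if I were scoring droplets in a palmitate-rich cocktail, where a heavy load can hide chaperone rescue. That would call for several palmitate levels, each with a fatty-acid-only baseline. These cells receive no fatty acid supplement, though, and I am measuring the stress transcripts directly, so that concern does not apply.

I will use four groups in triplicate: vehicle, TUDCA, thapsigargin, and TUDCA followed by thapsigargin. Solvent will be equal throughout. I will keep their 4-hour harvest, since the transcripts can wane overnight, and check the monolayers before lysis. Then I will normalize to stable reference genes and repeat on independent cultures.

If pretreatment reduces both markers, I will report that TUDCA dampens the response in this line. If it does not, I will report no detectable protection at this dose and time.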